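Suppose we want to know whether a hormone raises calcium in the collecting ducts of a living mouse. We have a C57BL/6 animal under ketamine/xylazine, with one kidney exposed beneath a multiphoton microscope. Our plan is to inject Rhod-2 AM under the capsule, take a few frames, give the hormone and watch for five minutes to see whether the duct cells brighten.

You would have almost nothing to watch. That injection barely labels collecting ducts, even if you add the transport inhibitor sulfinpyrazone. Instead, micropuncture a superficial tubule or the interstitium beside it, and infuse 10 µM dye at 5–10 nl/min for 15–20 minutes. Loading will be uneven but usable.

Now, some of those cells flash to roughly three times their resting fluorescence on their own, and a few opening frames can easily miss this. So record five minutes before your five-minute response window, and credit the hormone only with activity beyond both that baseline and vehicle controls.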